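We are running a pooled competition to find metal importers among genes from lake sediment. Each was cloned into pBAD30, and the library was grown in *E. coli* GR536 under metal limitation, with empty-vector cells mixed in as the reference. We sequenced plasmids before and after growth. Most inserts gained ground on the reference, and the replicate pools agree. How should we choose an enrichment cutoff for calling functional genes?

Your reference is the only plasmid with an uninterrupted cloning site, and your host is GR536. That strain carries a ϕ80 prophage. Intact pBAD30 triggers early lysis, and you should expect phage levels to rise a thousandfold or more. An insert can dampen this whatever it encodes, so irrelevant genes may be reproducibly enriched. Establish a sound baseline before choosing any cutoff.

1. Grow the reference separately beside plasmid-free cells, an unrelated insert, a few hits and, ideally, inactive mutants of those hits. This comparison matters most. If the reference alone struggles, the broad enrichment is probably an artefact.

2. Measure these cultures roughly every six minutes. Examine linear plots for plateaus or drops under an OD600 of about 0.25. Two sequencing time points cannot distinguish slow growth from death followed by recovery.

3. Do the same with ample metal. Continued lysis suggests a cause other than deprivation.

4. Centrifuge samples from around the plateau and spot tenfold supernatant dilutions onto sensitive cells in soft agar. Plaque-forming units per millilitre equal plaques × fold dilution / millilitres spotted. Absence of plaques on a matched Δ*fhuA* strain supports ϕ80, and genome sequencing can confirm the prophage. Take viable counts too, since a high titre need not mean poor growth. Titres cannot supply a correction for densities or read counts.

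5. Remove the host's FRT-flanked resistance cassettes using FLP recombinase, which reduces lysis, and switch to inactive-insert references. The prophage stays behind, so verify that these references grow like plasmid-free cells with no early crash.

6. Rebuild the pool and compete it in both media. Call hits only when they beat the validated references specifically under limitation, then test uptake directly.

The mechanism is unknown, and the evidence for relief by irrelevant DNA rests on one insert. Its size in a pool is also uncertain, so include several different inactive references and check that they agree.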